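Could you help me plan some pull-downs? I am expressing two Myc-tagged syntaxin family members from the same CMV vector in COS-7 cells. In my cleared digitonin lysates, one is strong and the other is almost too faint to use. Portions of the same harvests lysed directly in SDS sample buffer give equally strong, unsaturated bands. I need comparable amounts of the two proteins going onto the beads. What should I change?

I would optimize the extraction. When one relative accumulates poorly in transfected cells, the shared vector can be responsible, since it may restrict one coding sequence much more than another. That calls for testing both in a backbone with a different 5′ untranslated region. Your SDS samples, though, show that the cells already contain similar amounts. The difference appears during lysis and clearing, so keep your plasmids.

1. Repeat the digitonin lysis on ice with fresh protease inhibitors. Blot equal cell equivalents of total lysate, supernatant and pellet for each protein.
2. If the missing protein is in the pellet, divide a new harvest among buffers containing 1% digitonin, 1% Triton X-100 or 1% dodecyl maltoside. If it is disappearing from the total lysate too, shorten the handling time and broaden the inhibitor mix.
3. Calculate recovery as supernatant signal divided by total signal, keeping the bands within the linear range.
4. Choose the mildest buffer that recovers both proteins well, and check that it preserves a known interaction.

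Then match the inputs by blot and run your pull-downs normally.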